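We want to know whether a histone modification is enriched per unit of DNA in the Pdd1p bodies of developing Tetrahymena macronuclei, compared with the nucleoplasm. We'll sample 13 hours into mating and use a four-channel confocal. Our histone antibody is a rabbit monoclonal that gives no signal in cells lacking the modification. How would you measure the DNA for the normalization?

Most people would first question the histone antibody's specificity, but its silence in cells without the mark covers that. I would spend the effort on your denominator. Dividing by a reference assumes that it reports its target equally well in every region compared. Wherever it reads low, everything divided by it looks enriched, even something spread perfectly evenly over that target.

The habitual reference would be DAPI, and these bodies are a bad place for it. They appear depleted with that dye, whereas an anti-DNA antibody stains them heavily and FISH shows germline-limited DNA accumulating there. Most likely they concentrate DNA that DAPI largely misses. Your quotient would then be inflated, and you could mistake more chromatin for more modification. We don't know the cause, so choosing a dye without DAPI's AT preference is no assurance.

Use an antibody that recognizes double-stranded DNA irrespective of sequence, and choose three distinct hosts for your three primaries. Titrate it and the permeabilization to a stable body-to-nucleoplasm contrast, watching for rim-only staining that may mean poor penetration. Verify that DNase erases the signal, that RNase doesn't, and that nothing leaks into its channel when you leave it out. Run FISH for an eliminated repeat in parallel.

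Then take regions from Pdd1p alone, subtract background, and normalize the histone signal to the DNA antibody, showing DAPI separately for comparison. Call the result a ratio of relative staining, because accessibility and DNA conformation affect the antibody too.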